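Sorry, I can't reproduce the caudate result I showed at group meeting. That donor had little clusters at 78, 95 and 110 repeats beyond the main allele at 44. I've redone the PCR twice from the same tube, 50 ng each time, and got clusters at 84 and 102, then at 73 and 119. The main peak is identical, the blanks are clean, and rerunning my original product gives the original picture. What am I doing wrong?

Probably nothing. This looks like random sampling of rare, somatically expanded alleles. Each little cluster is most likely one long molecule, or very few, surrounded by its own PCR stutter. Your 50 ng holds about 7,500 copies of the expanded allele, but most are near 44, and possibly only a small fraction of the long ones amplify in the first cycles. Each aliquot would then give the same main peak and different clusters, even with seemingly ample DNA. Your rerun shows the capillary is consistent, and the clean blanks argue against contamination.

The quickest check is eight to twelve replicate PCRs from that tube, alongside the same number from a sample with little expansion, ideally that donor's cerebellum. Scattered clusters in caudate with few or none in cerebellum support real expansions. If both show them equally, suspect a PCR artefact and try fewer cycles. If one size keeps turning up across unrelated samples, look for carryover. Run a few at 150 ng too: real peaks should stay put, while sampling bumps should move or smooth out.

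To measure the long alleles properly, use small-pool PCR. Run a dilution series down to a few genomes per reaction, at about 6.6 pg per diploid genome, and use the fraction of reactions lacking the expanded allele to estimate amplifiable copies by Poisson statistics. Then run a plate or two at perhaps 10 to 50 copies per well, with plenty of blanks, and report the frequency above a preset length, such as 70 repeats. Counting 25 events gives roughly 20% relative error, and 100 gives 10%. Use a generous extension time, and set up well away from your old products. If you need the very longest alleles, use Southern detection, since capillary runs miss them.

If you only want to compare donors, an expansion index from the reproducible peaks near the main allele, averaged over triplicates, is much less work. To list individual clusters, start with three to five independent PCRs for every donor, and report how many showed each cluster and how much its position and height varied. And for the group, the update is that long alleles appeared in all three PCRs, but their particular sizes shouldn't be read as distinct cell populations.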